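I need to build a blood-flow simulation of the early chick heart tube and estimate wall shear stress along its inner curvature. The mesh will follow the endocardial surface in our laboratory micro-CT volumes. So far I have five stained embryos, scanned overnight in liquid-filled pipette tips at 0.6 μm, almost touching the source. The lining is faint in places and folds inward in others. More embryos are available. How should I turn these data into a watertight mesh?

Establish that the folds are anatomy before you mesh them. Hours beside the source expose tissue to radiant heat, which can weaken the signal from a single-cell lining and collapse it. Drift correction cannot restore its shape, and smoothing would only conceal the error. At a fixed flow rate, shear in a simple tube scales with the inverse cube of radius, so a radius 10% too small inflates shear by nearly 40%. I would acquire fresh geometry as follows.

1. Record confocal stacks of new embryos before micro-CT preparation, which can itself shrink tissue and close lumens.

2. After staining, place each embryo in barely melted cocoa butter in a plastic straw roughly 4 mm across. Once solid, it provides gentle support and keeps moisture in.

3. Make the most important change by covering the straw at specimen height with a few tight turns of reflective Mylar. This turns radiant heat away while passing nearly all the X-rays. Tape it beyond the imaged region and verify that it clears the source all the way round.

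4. Allow the mount to settle, then take two projections at one angle, several minutes apart. If the tissue keeps shifting, add film or back away from the source.

5. Acquire the heart at 0.5–0.6 μm, stitching overlapping fields if necessary.

6. Extract the wall by intensity first. The butter's crystallinity does not normally show at this scale, so save texture or void removal for defects you can see.

7. Verify the lining by histology and compare the lumen with the confocal stacks. Then mesh the surface, cap the inlet and outlet, and rerun the simulation across the range of lumen sizes that the two imaging methods suggest.

The film's benefit has not been quantified. To judge it on your instrument, scan a spare with the wrap and afterwards without it, since heat damage can be lasting.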